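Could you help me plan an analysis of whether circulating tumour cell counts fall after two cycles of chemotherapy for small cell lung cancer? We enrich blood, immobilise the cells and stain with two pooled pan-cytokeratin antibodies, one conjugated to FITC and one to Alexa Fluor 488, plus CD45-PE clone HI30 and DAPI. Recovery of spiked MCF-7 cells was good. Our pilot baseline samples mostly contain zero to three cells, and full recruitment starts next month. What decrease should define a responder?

Establish that you can see these cells before defining a decrease. Small cell tumours often contain little cytokeratin, and pooled direct conjugates can miss about nine in ten weakly expressing cells. Recognising many isoforms does not make a scarce protein bright. MCF-7 is rich in cytokeratin, so your validation would hide this problem.

Switch to unlabelled primaries, each of which can bind several fluorescent secondary antibodies. Also replace HI30. It is mouse IgG1, like the primaries below, so the secondary would turn your leukocytes green. Use the IgG2a clone 5B1, and avoid general anti-mouse secondaries, which bind both subclasses.

1. Immobilise, fix and permeabilise the cells. Stain at room temperature in PBS with 1% BSA, 0.05% Tween 20 and Fc receptor block.
2. Apply unlabelled CK3-6H5, AE1 and AE3, starting at 5 µg/mL, for 30 minutes. Wash three times.
3. Apply Alexa Fluor 488 anti-mouse IgG1 at 10 µg/mL, 5B1-PE at about 1:11 and DAPI at 0.5 µg/mL for 20 minutes. Wash three times.
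4. Image and count nucleated, cytokeratin-positive, CD45-negative cells. Set concentrations, exposures and thresholds with your dimmest lung line, unspiked donor cells and a control lacking cytokeratin primaries.
5. Spike about 10, 100 and 1,000 cells of each line in replicate. Calculate percentage recovery as 100 × detected / spiked, and check linearity.
6. If recovery is poor, count cells before staining and compare both stains on matched aliquots to separate loss from dimness.

Expect to find roughly half to three quarters of dim cells. That guidance rests on a few cultured lines on one platform, so patient material may differ, and cells without cytokeratin will stay invisible.

Then collect new baselines and choose a response cutoff that exceeds replicate variability. Use the same stain at both visits, and keep the pilot counts out of that comparison.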